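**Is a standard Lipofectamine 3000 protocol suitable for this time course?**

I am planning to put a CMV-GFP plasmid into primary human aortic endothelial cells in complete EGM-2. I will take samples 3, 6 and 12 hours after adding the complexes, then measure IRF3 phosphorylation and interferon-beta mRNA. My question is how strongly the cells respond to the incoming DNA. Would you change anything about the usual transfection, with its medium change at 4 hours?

**Best answer**

Keep your standard, drug-free transfection.

There is a modification worth making when the goal is plenty of plasmid-encoded protein at 48 hours. These cells express poorly after lipofection, and 5 µM MRT67307, added with the transfection and renewed after the rinse until about 24 hours, lifts the yield some four- to fivefold.

Your readouts are IRF3 phosphorylation and interferon-beta induction within the first 12 hours. MRT67307 inhibits TBK1 and IKKε, the kinases that phosphorylate IRF3, and all your samples would be taken while it was present. You would be suppressing the response you want to measure. Why the compound improves expression remains unsettled, but this conflict holds whatever the explanation. You also have no need for abundant GFP, since the DNA itself is your stimulus.

Include untreated and reagent-only wells at each time point to separate the response to DNA from the response to lipid. Take the 3-hour samples, change the remaining wells to plain complete medium at 4 hours, and finish the time course as planned.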